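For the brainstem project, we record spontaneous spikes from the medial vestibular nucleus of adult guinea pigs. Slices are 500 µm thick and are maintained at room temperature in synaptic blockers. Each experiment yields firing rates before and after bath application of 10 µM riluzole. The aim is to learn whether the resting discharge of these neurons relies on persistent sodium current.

1. Measure how quickly the current is blocked before fixing a schedule. In thick, cool spinal tissue, roughly a fifth can remain after an hour of riluzole. That figure is weakly established, and brainstem may differ.
2. Voltage-clamp a few neurons at the depth, temperature and flow used for spike recording, since surface cells may respond sooner. Follow leak-subtracted persistent sodium current with slow voltage ramps.
3. Calculate 1 − I(t)/I(baseline) and select an exposure where it levels out near completion. Firing can persist through partial block, so a routine 10–20 minutes may falsely suggest resistance. If block stays incomplete, continued firing is inconclusive.
4. Count spikes over the last five minutes of that exposure, when block is greatest. Rates at or below 20% of control qualify as inhibited.
5. Match vehicle runs in length and inspect waveforms, because rundown and lost units mimic inhibition. Riluzole also has other actions, so interpret silencing cautiously.
6. Time each new drug separately. In thick, cool spinal slices, 10 µM ZD7288 warrants about 90 minutes, whereas 30 can suffice for tetrodotoxin.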